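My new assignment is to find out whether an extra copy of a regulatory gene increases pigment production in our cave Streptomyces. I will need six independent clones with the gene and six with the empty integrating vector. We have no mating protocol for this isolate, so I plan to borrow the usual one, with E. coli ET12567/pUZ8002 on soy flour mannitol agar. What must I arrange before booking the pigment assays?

Everything depends on getting twelve real integrants, and the borrowed protocol stakes them all on one set of conditions. That same set yields nothing when Streptomyces sp. MC1 is mated to receive plasmid pSC001. MC1 does yield clones on casein starch agar, where changing the donor to S17-1 typically multiplies recovery by 10 to 30. I can't assume my cave strain follows suit, but if it does, I could repeat empty matings for weeks and have nothing to assay.

So my first round will cross the two agars, each containing 10 mM MgCl₂, with the two donors. I'll use one spore preparation and equal cell numbers so that the counts are comparable, and plasmid-free donors to reveal background growth. Ten days after plating, I'll count and restreak the resistant colonies, including any that lack spores. A clone enters the pigment experiment only after PCR shows both joins between vector and chromosome.

I'll make both sets of clones under the usual conditions if those yield enough, and under the strongest alternative otherwise. I'll book the assays once all twelve are confirmed.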